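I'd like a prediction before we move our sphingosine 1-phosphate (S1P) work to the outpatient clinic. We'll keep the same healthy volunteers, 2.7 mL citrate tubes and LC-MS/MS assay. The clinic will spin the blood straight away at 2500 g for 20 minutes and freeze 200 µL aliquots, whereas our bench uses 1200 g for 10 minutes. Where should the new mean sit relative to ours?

The move makes your separation both stronger and longer. Such changes often help only up to a point, after which some side effect outgrows the benefit. Yeast engineered to destroy a protein on cue can leave more of it behind when the receptor that triggers destruction is overproduced, possibly because surplus receptors hold the target and the disposal machinery separately.

Your benefit is the removal of S1P-rich platelets. The side effect, still unproven, may be leakage from tightly packed red cells. If you count on a fall, you could misread a rise as a change in your volunteers.

In citrate plasma, 20 minutes at 2000 g or above can read slightly higher than a moderate spin. Expect that only once counts show that your 1200 g spin clears platelets. If it leaves many, the clinic could read lower. Labs get mixed results, so divide each volunteer's fresh blood between the protocols and count platelets in both. Then multiply your old mean by the geometric mean of the clinic-to-bench ratios, and report a confidence interval.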